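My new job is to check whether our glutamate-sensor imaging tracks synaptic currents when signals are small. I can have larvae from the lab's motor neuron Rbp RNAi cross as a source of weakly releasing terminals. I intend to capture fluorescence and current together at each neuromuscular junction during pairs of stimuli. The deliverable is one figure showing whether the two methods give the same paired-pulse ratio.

The genotype makes me pause, since Rbp RNAi also drags down unc-13, cac and Rim mRNA, along with much of the active-zone Unc-13A. If my figure claimed that Rbp controls facilitation, I would need qPCR and staining for those partners.

But the figure only asks whether camera and amplifier agree about one terminal's response. Whatever that terminal is missing, it is missing for both readouts. My effort belongs in the pairing.

I'll synchronize acquisition, keep bath calcium and the stimulus interval fixed, and average the same sweeps for both signals. After correcting the fluorescence for background and bleaching, I'll subtract the first response's tail from the second in each trace. Then I'll divide the mean second amplitude by the mean first, which avoids unstable ratios from tiny single responses. For each junction I'll take the optical ratio minus the electrical one, and compare the bias and limits of agreement with a tolerance set beforehand.

No partner measurements are needed for this. I'll take the larvae and book the rig.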